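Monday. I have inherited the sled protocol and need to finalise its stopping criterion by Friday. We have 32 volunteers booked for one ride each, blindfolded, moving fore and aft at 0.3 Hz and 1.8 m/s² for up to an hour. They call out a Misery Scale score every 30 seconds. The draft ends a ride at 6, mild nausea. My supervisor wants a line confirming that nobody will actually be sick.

I can't write that line. Vomiting is four points further on, but those points say nothing about time. Someone could sit at 5 for ages, say "six", and be retching before my next prompt.

What would the draft commit us to? Most riders will reach 6. Taking roughly 6–25% per session, 32 rides gives about two to eight people retching or vomiting. Consent and cleanup would have to assume eight.

Since my supervisor wants to avoid that above all, I'll propose stopping at the first score of 4 or more, with riders calling out changes immediately. I won't allow extra minutes for a level trace or a comforting model prediction. For steady climbers, final score divided by ride time still gives me a susceptibility measure.

The earlier cutoff is unproven, and the risk range is itself poorly established, so the sick bags stay. I'll pilot it, keep logging after the sled stops, and count cases by rider and ride. By the 3/n rule, ten clean pilots would still permit a risk around 30%.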